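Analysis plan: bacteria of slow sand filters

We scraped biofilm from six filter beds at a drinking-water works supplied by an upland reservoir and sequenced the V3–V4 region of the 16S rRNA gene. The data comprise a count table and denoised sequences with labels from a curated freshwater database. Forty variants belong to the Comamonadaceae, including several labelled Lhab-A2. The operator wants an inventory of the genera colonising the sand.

Genus names will come from a fresh alignment of references and variants. These genera differ at so few bases that small errors in a curated alignment can rearrange them. Inserting variants into that alignment would preserve its errors, which neither bootstrapping nor a second tree algorithm would reveal. The labels also need testing, because Lhab-A2 appears to contain both *Limnohabitans* (lineage LimD) and relatives of *Polaromonas*.

1. We will export references spanning every candidate tribe and add near-full-length sequences from cultured members of all neighbouring genera, including *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. A misplaced reference can only join its true relatives if they are present.
2. We will delete all gaps and align references and variants together in MAFFT.
3. We will select a substitution model from the data and infer maximum likelihood and Bayesian trees.
4. We will repeat the inference with the original database alignment, and with every sequence trimmed to V3–V4. Only groups supported at both lengths after realignment will be accepted.
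5. We will examine whether each tribe's references remain one clade and, where they divide, record which part each variant joins.
6. We will inspect the R-BT065 and Rho-BAL47 probe sites in any sequences that cover them. Within Lhab-A2, the *Limnohabitans* part has both and the other part has neither. A missing R-BT065 target alone will not exclude the genus, since LimA also lacks it.
7. The inventory will give a genus only where placement is stable and available signatures agree. Other variants will be listed by family and database label, and the membership of Lhab-A4 in *Limnohabitans* will be left open.

The upland source will not count as evidence of identity, since both Lhab-A2 lineages can inhabit mountain waters. How often the label misleads is unknown, so we will tabulate original and final assignments side by side. Family totals should rarely be affected.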